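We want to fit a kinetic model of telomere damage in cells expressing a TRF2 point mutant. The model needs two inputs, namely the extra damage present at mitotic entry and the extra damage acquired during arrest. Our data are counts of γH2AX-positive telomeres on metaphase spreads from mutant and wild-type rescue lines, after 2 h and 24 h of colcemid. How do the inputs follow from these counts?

Write the mutant's excess over wild-type rescue as E(t) = I + M(t), where I is inherited and M arises in mitosis. Then E(24) − E(2) = M(24) − M(2). Setting I = E(2) requires M(2) = 0, which follows from the normal lag of about four hours. A single TRF2 substitution can apparently shorten that lag, inflating the first input and shrinking the second by M(2).

Before fitting, therefore, compare untreated interphase nuclei from both lines, confirming that knockdown alone raises their foci. No nuclear excess with positive E(2) supports I ≈ 0 and accelerated mitotic deprotection. A nuclear excess means E(2) may be at least partly inherited.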